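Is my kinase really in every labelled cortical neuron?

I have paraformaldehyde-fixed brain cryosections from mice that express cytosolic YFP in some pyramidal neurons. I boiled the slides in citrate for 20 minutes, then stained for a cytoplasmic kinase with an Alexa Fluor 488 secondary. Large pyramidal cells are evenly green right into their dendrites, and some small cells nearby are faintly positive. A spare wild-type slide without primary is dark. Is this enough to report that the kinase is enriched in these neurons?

Best answer: A green image records everything that emits through that filter, including any YFP left after boiling. Hot citrate can quench GFP while leaving YFP bright, so the reporter could supply all of your neuronal signal. An even fill fits both cytosolic YFP and a cytoplasmic kinase, and your wild-type control has no reporter to reveal.

For now, call expression in those neurons undetermined. The small cells may be truly positive if they lack YFP and your antibody is validated.

Restain with a far-red secondary and keep green as your neuronal marker, or stain non-transgenic littermates. Include a slide from the YFP line without primary. Accept neuronal expression only if it appears in far-red or in the littermates, and vanishes when the primary is omitted.

The evidence for survival is qualitative and comes from larval zebrafish retina, and labs differ, so check your brain tissue. Photograph unstained sections before and after your exact boil at the staining exposure, alongside a boiled non-transgenic littermate. Return to 488 only if YFP drops to that background.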